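An experiment keeps changing while nobody is measuring it, and an early effect may leave no trace in a later sample. Human red cells transfused into immunodeficient mice start disappearing within minutes. When given in blood rich in white cells, their numbers can then rebound, probably as trapped cells return, so a later count conceals the dip.

Cultured macrophages hide a peak instead. One subtype pours out inflammatory signals during its first day and little afterwards. Replace the medium, collect on the second day, and it seems to affect other cells much as its relatives do. The mechanisms differ, but each sample arrives too late.

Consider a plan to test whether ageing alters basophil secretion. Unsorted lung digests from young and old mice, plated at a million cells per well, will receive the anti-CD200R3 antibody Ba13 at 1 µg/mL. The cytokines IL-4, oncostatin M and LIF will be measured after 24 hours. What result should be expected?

Here again a trigger is followed by a long blind interval in which differences can vanish. LIF happens to be the counterpart of the dip and the burst: even after successful stimulation, it can be elevated at three hours and indistinguishable from controls at 24. An age effect could be lost.

Indeed, all three readings may be flat, for an additional and unexplained reason. Ba13 can fail in lung digests even though the basophils transcribe its target, whereas the anti-FcεRIα antibody MAR-1 induces all three without priming. Because laboratories report mixed results, first compare both antibodies at both times. If the pattern holds, use 1 µg/mL MAR-1, count basophils, give each age its own isotype wells, and collect at three hours, when spontaneous release is also lower.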